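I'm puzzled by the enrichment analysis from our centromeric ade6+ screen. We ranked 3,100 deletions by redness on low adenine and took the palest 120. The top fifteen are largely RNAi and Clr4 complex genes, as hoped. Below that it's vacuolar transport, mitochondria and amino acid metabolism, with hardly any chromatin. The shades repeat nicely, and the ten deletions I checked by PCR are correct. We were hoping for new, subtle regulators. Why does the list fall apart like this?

Colour finds strong silencing defects well but is a poor guide to partial ones, probably because it also finds genes needed to make the red pigment. Colour depends on flux through the purine pathway, oxidation of the accumulated intermediate, and its transport into the vacuole. Vacuolar, mitochondrial and amino acid mutants can therefore be reproducibly pale with silencing intact, and outrank subtle regulators. Slow growth adds to this.

I'd rerank all 3,100 by growth without adenine, since weak regulators may sit well below your top 120. Pin in quadruplicate on supplemented PMG with and without adenine, allowing for sick strains when scoring. Grow for about five days at 32°C, until a mild control such as sir2Δ separates from wild type. Shortlist every strong or intermediate grower, whatever its colour. Growth can miss weak effects too, so check that known mild silencing genes make your cutoff, then rerun the enrichment.

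To test the pigment explanation, put a dozen of the suspect deletions into an ade6 mutant background without the reporter, ideally using your screen's endogenous allele. Any that remain pale affect pigment. Your library parent may already provide this, as the Bioneer haploids carry ade6-M210 or ade6-M216, though you need to compare matching alleles.

Confirm candidates by RT-qPCR of dg/dh transcripts and H3K9me2 ChIP, with wild type and clr4Δ alongside. A centromeric ura4+ reporter with 5-FOA helps exclude adenine-specific effects. Keep any metabolic hits that pass, since some could affect silencing too.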